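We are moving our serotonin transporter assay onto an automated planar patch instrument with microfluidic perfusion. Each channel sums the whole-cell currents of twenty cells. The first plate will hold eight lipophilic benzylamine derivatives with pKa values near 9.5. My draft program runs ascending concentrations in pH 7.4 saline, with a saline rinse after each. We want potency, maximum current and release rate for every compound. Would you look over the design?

Currents evoked by lipophilic amines partly reflect compound that has diffused into the cells as neutral base. It inhibits from within, then escapes during rinsing and restarts transport. That happens on a chip too, so your draft risks low maxima and falsely slow release.

Run the first plate at external pH 5.5, buffered with 10 mM MES, including the serotonin references. This cuts the neutral fraction about 80-fold. Keep the potassium-rich internal solution at pH 7.2, and confirm that serotonin's Km shifts only modestly. Give five-second pulses at −60 mV, normalize to 10 µM serotonin in each channel, and fit I = Imax·C/(Km + C).

Even acidic saline permits rebinding. For kinetics, program a step from substrate at five to ten times Km directly into 100 µM cocaine at pH 5.5, with no intervening rinse. Verify that exchange reaches all cells within 100 ms. Fit single exponentials and compare with identically treated serotonin. The entire gap may close, which would indicate rebinding and leave release unresolved.

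Not every lab finds the same behavior, so include saline-rinse channels to check it on your instrument.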